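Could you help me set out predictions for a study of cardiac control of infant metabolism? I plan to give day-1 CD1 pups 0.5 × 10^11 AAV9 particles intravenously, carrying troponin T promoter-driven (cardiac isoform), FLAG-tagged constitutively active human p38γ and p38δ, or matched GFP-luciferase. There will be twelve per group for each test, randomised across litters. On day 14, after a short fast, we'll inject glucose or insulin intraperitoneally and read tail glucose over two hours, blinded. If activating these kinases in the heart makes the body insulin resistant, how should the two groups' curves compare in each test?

An insulin-resistant pup should clear glucose less effectively and suppress liver glucose output less fully, so the question is whether anything else in the procedure could mimic or hide that.

AAV9 also reaches skeletal muscle and liver, where leaked kinase expression could alter metabolism directly. That would require substantial activity across those tissues, whereas the cardiac troponin T promoter strongly favours cardiomyocytes and rapid growth dilutes liver episomes. Leak is therefore an unlikely driver, and a FLAG blot of heart, muscle and liver would check it. The capsid is matched between groups, and neither FLAG nor GFP-luciferase should appreciably change glucose handling.

Fasting also separates pups from their mother's warmth, and cooling and tail sampling can shift glucose. With a short fast and a warmed cage, these shared effects should add noise without reversing the comparison.

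In the glucose test, the kinase group should therefore peak higher and recover more slowly, giving a larger area under the curve, although compensatory insulin secretion could narrow the gap. In the insulin test, its glucose should fall more slowly and less deeply, remaining above controls as a percentage of baseline. Fasting glucose may be normal or mildly raised.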